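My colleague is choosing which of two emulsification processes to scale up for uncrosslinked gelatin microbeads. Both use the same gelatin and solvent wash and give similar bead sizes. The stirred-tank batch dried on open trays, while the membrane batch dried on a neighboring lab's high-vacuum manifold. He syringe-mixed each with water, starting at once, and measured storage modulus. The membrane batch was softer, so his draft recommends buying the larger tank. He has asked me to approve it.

These measurements cannot yet support a purchase, because the batches also differ in how they were dried. Unheated high vacuum is enough to delay hydration, and beads must hydrate before shear can join them. Perfectly good membrane beads could therefore look inferior.

He should first retest the existing powders, with three samples of each mixed immediately and three left in water for an hour beforehand. Each should contain 400 mg of beads and 1.6 mL of water and receive 100 cycles at one per second and 25 °C. Air must be excluded, since it can shift stiffness about tenfold. If soaking closes the gap, the ranking reflected hydration speed.

For the purchasing decision, he should make fresh batches and dry both in thin, ventilated layers at atmospheric pressure, 25 °C and around 25% relative humidity for 24 hours. Both should reach constant mass and absorb a 20 µL droplet in roughly a second before being compared. Those checks are worthwhile because the drying evidence comes from a single gelatin.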